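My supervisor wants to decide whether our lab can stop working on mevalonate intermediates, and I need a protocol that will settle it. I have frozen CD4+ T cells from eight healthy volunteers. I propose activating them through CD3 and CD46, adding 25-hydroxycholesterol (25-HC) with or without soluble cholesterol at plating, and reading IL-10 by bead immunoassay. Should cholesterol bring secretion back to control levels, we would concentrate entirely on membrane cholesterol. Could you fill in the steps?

A quick reading of that rescue would discard the intermediates on the assumption that their synthesis was still repressed. In human CD4+ T cells activated this way, soluble cholesterol given with 25-HC brings back SREBP-2 target transcripts as well as IL-10. You therefore need to see the state of the block in the rescued cells.

First, thaw and rest the cells, then plate them on bound anti-CD3 (2 µg/ml) and anti-CD46 (5 µg/ml) in RPMI containing 10% FBS and IL-2 (50 U/ml). Give every volunteer's cells four treatments: vehicle, 2 µM 25-HC, cholesterol, and the two together. Transcript recovery is established with SyntheChol, so assume neither outcome if you use another formulation.

Second, harvest at 36 hours, keeping the medium for your beads and the pellets for qPCR. Measure LDLR, HMGCS1, FDFT1 and DHCR7. Subtract the 18S Ct from each target Ct, subtract the corresponding difference for that volunteer's vehicle, and calculate expression as 2^(−ΔΔCt).

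Third, and most importantly, put the transcripts beside IL-10 for the double treatment. Bypass is likely only if secretion recovers while expression remains near the 25-HC level. With SyntheChol, expect expression to rebound. Cholesterol supply may still contribute, but that result cannot single it out.

Fourth, follow a rebound by testing whether cholesterol-free carrier also reverses 25-HC. Set up 5 µM atorvastatin cultures too, with no supplement, with cholesterol, or with 250 µM mevalonate. The statin reduces IL-10 in these cells, and mevalonate prevents the reduction. This shows that the pathway is required, while the cholesterol arm tests whether its end product is enough.

Finally, examine the side branches with prenyltransferase inhibitors, and with farnesyl or geranylgeranyl pyrophosphate added back under the statin.

Tell your supervisor to keep the intermediates project running, and set aside a second vial per volunteer so that the statin and side-branch experiments can decide its future.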